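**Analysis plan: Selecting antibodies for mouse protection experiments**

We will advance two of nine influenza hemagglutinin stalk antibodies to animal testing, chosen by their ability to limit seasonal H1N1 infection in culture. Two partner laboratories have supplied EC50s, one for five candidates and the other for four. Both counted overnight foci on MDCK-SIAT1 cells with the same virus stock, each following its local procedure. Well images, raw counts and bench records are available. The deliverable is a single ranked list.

Rank candidates only on EC50s obtained with antibody at full concentration in the overlay. Stalk antibodies can reduce multicellular foci chiefly after entry, so washing them out may weaken apparent potency about tenfold. Pooling the submitted values could therefore select for a laboratory's procedure and discard the best candidate.

We will first classify each run from its bench record as continuous, overlay-only or washout. Candidates with only washout data will be retested under continuous exposure. No correction factor will be applied, because the penalty is not constant.

Overlay-only values will be accepted where they match continuous exposure for that candidate, since equivalence has support from just one antibody in one cell line. The check will run all three schedules together in at least triplicate, with washout extended to about 100 times the usual EC50. The overlay-only to continuous EC50 ratio must equal one within replicate variation.

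All images will be rescored with a five-cell minimum. We will fit 100 × (1 − treated foci / untreated foci) against log concentration and advance the two candidates with the lowest EC50s, reporting uncertainty, timing and focus definition.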